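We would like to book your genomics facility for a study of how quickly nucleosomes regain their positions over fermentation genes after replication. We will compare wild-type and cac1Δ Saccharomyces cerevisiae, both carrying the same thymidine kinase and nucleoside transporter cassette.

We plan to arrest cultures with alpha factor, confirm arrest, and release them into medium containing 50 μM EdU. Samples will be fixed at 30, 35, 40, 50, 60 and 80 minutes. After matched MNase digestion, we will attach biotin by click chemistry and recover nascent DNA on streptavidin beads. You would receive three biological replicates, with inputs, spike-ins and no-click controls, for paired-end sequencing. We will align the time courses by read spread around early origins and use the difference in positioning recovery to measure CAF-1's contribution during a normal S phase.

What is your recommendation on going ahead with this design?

Your claim concerns a normal S phase, yet every sequenced molecule will come from a cell replicating in EdU. Once phosphorylated, EdU can disturb thymidine nucleotide supply, and its incorporation can provoke a damage response. Cells lacking Cac1 are already more sensitive to DNA damage and rely more on other histone chaperones, including Asf1, which interacts with the checkpoint kinase Rad53. I therefore see a risk that 50 μM EdU delays chromatin recovery more in the mutant, and that this extra delay gets credited to CAF-1.

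The shared cassette should give similar uptake, but it cannot ensure similar tolerance. Inputs and no-click controls have also been exposed to EdU, so they cannot reveal its effect. Aligning by read spread should largely correct for different entry times and fork progress, but forks that have travelled equal distances can still differ in checkpoint state and histone supply.

I am less concerned about the other steps. Loss of CAF-1 can weaken mating-type silencing and thus the response to alpha factor, but you are confirming arrest. Copper can damage DNA during the click reaction, but that comes after fixation and digestion and should affect both strains alike. Matched digestion and inputs give us a reasonable handle on MNase bias.

That leaves EdU as the open question. Much of its toxicity may emerge only in the following cycle, so your early samples could well be fine. I am not sure enough of that in cac1Δ, with continuous labelling to 80 minutes, to commit all the libraries.

I recommend one small pilot before we confirm the booking. Release both strains with and without EdU, and follow DNA content and Rad53 phosphorylation over your planned time course. If EdU causes no appreciable delay or checkpoint activation in either strain, go ahead as designed. If it does, particularly in the mutant, lower the dose until that effect disappears while nascent DNA remains recoverable, and send us samples made under those conditions.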